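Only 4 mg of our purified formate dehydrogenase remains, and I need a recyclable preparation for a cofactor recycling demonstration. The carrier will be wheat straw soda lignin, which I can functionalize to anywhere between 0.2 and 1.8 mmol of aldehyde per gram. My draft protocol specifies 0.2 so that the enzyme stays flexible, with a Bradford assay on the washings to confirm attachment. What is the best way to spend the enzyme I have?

Spend 1 mg on four 50 mg portions of carrier, giving each 0.25 mg of enzyme for one hour.

The first should carry about 1.5 mmol/g of aldehyde, which is the better default on lignin. At 0.2 you risk losing most of the attainable activity. The likely reason is that bare hydrophobic patches injure the enzyme more than multipoint attachment does.

The second should be your 0.2 material, because support for that prediction is narrow and your enzyme may differ.

The third should be the 1.5 material, treated beforehand with sodium borohydride and rinsed. It cannot couple through aldehydes, so it measures background adsorption.

The fourth should have a hydrophilic layer. Leave aldehyde lignin overnight in polyethyleneimine (10 mg/mL, pH 10), reduce it with borohydride, rinse, and load it in 10 mM phosphate at pH 8.

Bradford readings could look excellent for all four, since inactive protein binds too. Assay the washed particles with formate and NAD instead, and commit your remaining stock to the candidate with the most units per gram after several reuses.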